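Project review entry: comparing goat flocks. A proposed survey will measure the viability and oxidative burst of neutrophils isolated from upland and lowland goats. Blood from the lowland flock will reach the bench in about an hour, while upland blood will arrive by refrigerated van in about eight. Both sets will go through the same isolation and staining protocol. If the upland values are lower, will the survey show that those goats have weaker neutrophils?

It will not, because flock and storage time cannot be separated. In healthy heifer blood at 4°C, viability after isolation falls from about 90% at three hours to about 80% at six, when burst is also reduced. Goats may follow a different timetable, so treat this as a risk to check.

1. Give both flocks the same short delay, isolating near the upland farm if necessary. This removes waiting time as a rival explanation.
2. Hold tubes at a steady 4°C and log each wait. Avoid contact with ice, which can cause clumping.
3. Draw paired tubes from a few goats. Process one at once and the other after the real transport and longest intended hold, even if that is only the three hours used for heifers.
4. Compare burst and annexin V/propidium iodide staining, using a neutrophil identification method validated for goats. Exclude only debris and count double-negative cells as viable, because dye exclusion overlooks early apoptosis.
5. If the pairs differ meaningfully, first shorten the wait and repeat. Run the survey on a matched schedule that passes this check.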